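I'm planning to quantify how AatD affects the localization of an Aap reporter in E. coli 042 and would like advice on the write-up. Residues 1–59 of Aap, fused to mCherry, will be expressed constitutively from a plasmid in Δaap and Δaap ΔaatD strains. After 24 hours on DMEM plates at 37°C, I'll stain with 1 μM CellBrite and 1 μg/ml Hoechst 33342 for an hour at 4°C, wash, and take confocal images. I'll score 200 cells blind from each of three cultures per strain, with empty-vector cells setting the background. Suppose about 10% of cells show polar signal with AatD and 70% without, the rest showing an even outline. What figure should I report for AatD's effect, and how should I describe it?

One thing a reader may ask is whether mCherry itself drives the fusion to the poles. Both strains carry the same construct, though, and 90% of cells with AatD show an even outline. A tag effect independent of AatD could contribute to that 10% background, but it cannot explain a rise to 70%. The tag might influence where the protein collects when AatD is missing, which is a reason to describe the result as reporter localization.

Staining and washing could also enlarge the periplasm at the poles if the buffer is hypertonic, letting soluble protein pool there. With identical handling, that would most plausibly reveal a real difference in how the reporter is held in the envelope. A quick look at unstained cells in an osmotically matched buffer would show whether the pattern precedes staining.

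I would report the absolute difference of 60 percentage points, alongside both proportions. You could write: "Deleting aatD increased the proportion of cells with polar Aap(1–59)-mCherry signal from about 10% to 70%, a difference of 60 percentage points (sevenfold), with the remaining cells showing an even peripheral signal." Show the three culture values per strain and calculate the confidence interval from those. The figure describes how many cells show the pattern, so avoid presenting it as the fraction of protein relocated. It supports saying that AatD promotes an even distribution of the reporter around the envelope, while identifying the membrane involved or showing surface exposure would need another assay.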